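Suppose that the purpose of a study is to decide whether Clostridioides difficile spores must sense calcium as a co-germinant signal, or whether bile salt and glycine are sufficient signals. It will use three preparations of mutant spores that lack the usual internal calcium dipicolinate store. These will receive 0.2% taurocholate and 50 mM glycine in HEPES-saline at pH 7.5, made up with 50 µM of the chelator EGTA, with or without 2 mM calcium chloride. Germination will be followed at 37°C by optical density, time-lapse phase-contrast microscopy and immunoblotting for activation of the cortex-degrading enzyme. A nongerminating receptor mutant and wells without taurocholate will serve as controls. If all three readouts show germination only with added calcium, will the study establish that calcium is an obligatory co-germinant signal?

Removing the calcium dipicolinate store prevents germinating spores from supplying calcium to their neighbors, but it also makes them less refractile, so optical density could miss germination. Single-spore microscopy and enzyme processing cover that weakness, since processing precedes dipicolinate release. Agreement among all three readouts would be convincing evidence that germination had not started.

Contaminating calcium is also unlikely to mislead. At pH 7.5, EGTA binds calcium with a dissociation constant of tens of nanomolar, so 50 µM would reduce a few micromolar of contamination to a few nanomolar free. Adding 2 mM overwhelms the chelator and leaves about 1.95 mM.

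That contrast, however, spans more than five orders of magnitude. Using a chelator to remove a signal presumes that it leaves the responding machinery intact. Spores carry bound metal in their outer layers even without the core store, and EGTA could strip calcium that supports protein structure or enzyme activity. Excess calcium would restore that function and rescue germination without being sensed as a signal. All three readouts lie downstream of such a defect and would fail together. The receptor mutant and taurocholate-free wells would remain negative under either explanation.

Germinant strength also matters. Taurocholate at 0.2% is about 3.7 mM, which need not be saturating, and co-germinants increase sensitivity to it. Calcium could simply lift poorly responsive mutant spores over a threshold that more bile salt would cross unaided.

The result would therefore show calcium dependence in this buffer, but would not establish an obligatory signal. That limit is firm, although the risk of a chelator artifact is only moderately likely. Add washed mutant spores in low-calcium buffer without EGTA, measuring residual calcium, and run both buffers across a taurocholate series up to about 1%. Germination with negligible calcium would favor bile salt and glycine as sufficient signals.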